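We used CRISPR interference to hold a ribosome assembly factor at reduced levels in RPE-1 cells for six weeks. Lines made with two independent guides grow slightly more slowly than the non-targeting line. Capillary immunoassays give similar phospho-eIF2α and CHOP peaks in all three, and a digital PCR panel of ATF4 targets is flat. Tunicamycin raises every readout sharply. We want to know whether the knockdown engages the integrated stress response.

The telling detail is the six weeks. These cells have had time to adapt to a mild defect, whereas tunicamycin demonstrates detection of a large, acute response. The right measurement follows from how each signal arises.

Phosphorylated eIF2α inhibits eIF2B, which is much scarcer than eIF2. A phosphorylation change too small to resolve can therefore alter translation. Feedback may further dampen both phosphorylation and transcription, so all your markers could stay flat together, whichever instrument reads them.

When eIF2B slows, ribosomes that have translated ATF4's first upstream open reading frame more often bypass the inhibitory second one and reach ATF4. A red fluorescent protein placed behind both frames thus gives, approximately:

red ∝ promoter activity × global translation × ATF4 initiation efficiency.

GFP driven by a separate copy of the same promoter shares the first two terms, so red/GFP estimates the third. The procedure follows.

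1. Transduce all lines with this reporter at under 50%, and sort them identically.
2. Give each vehicle or ISRIB, which counteracts eIF2B inhibition, at 500 nM for 24 hours. Check inducibility with 250 nM thapsigargin overnight. Titrate both for RPE-1.
3. Measure at least 5,000 single cells per sample by flow cytometry on four days. Days are the replicates, so add more if they vary widely.
4. Calculate R = median per-cell red/GFP divided by the same-day median for vehicle-treated non-targeting cells.
5. Express the factor with a blue tag, or the tag alone, and compare R in blue cells.

Infer activation if R reproducibly exceeds 1 with both guides and falls toward 1 with both ISRIB and rescue. Inspect each color, since falling GFP alone raises R. Test the knockdown-by-treatment interaction, since ISRIB can lower controls too. Evidence for this approach is limited and gives no cutoff, so check, if possible, that endogenous ATF4 gains ribosome footprints without matching mRNA gains.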